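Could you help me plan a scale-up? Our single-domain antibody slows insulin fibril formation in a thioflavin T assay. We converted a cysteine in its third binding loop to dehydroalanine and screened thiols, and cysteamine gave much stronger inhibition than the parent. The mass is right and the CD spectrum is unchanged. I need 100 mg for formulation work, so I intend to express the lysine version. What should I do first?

Before scaling, assay four samples in one dilution series: parent, cysteamine adduct, lysine mutant, and lysine mutant put through identical chemistry. The fourth reveals any effect of treatment alone. Switch only if lysine matches the adduct's dose response and kinetic mechanism.

Meanwhile, budget for modifying the cysteine precursor, and assume lysine will lose the gain. Your adduct is a D/L mixture, possibly with a rearranged loop, while translation gives only L. Mass and CD exclude neither difference. Evidence on how often transfer fails is thin, so let your comparison decide.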